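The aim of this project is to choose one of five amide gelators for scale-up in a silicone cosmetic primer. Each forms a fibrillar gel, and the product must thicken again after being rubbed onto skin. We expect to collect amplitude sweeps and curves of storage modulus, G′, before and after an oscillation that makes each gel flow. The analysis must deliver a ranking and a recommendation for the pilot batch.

Rank the candidates using recovery from both a mild and a severe strain. A fibrillar silicone oil gel can liquefy at 100% strain and rebuild nearly all its stiffness, yet show only about a tenth of its starting G′ after prolonged treatment at 700%. Not all gelators behave this way, so a ranking from mild flow alone could promote the wrong one.

**Probe setting.** We will sweep each gel from 0.01% to 1000% at 1 Hz and select a probe strain that is linear for all five, normally 0.01–0.1%. Crossover strain will earn no credit, since a gel with a much higher crossover can heal badly even at 100%.

**Main comparison.** Fresh duplicates will be tested at 100% and at a severe strain chosen to reflect rubbing, provisionally 700%. Our working schedule will be four cycles at 1 Hz, each comprising 10 minutes of breaking and 50 minutes of probing. Timings and probe strain will be fixed across all runs.

**Calculation.** Every cycle will be scored as 100 × recovered G′ / initial G′. Scoring against the cycle before would let a steadily weakening gel appear stable.

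**Validity.** Sample edges will be monitored continuously. Any severe result far below its mild counterpart will be repeated with roughened plates or a changed gap. It will count against the gelator only if a comparable loss recurs with the edge intact.

**Optional mapping.** Finalists may be taken from 100% to 700% in 100% increments, with 3 minutes of breaking and 30 minutes at 0.1% per level. The decline can be gradual, and it mixes amplitude with accumulated shear, so we will not derive a failure threshold from it.

**Selection.** Both recoveries will be listed with their strains and timings. We will shortlist gelators that perform well in both tests, measure their recovery after actual spreading, and send the best of those to the pilot batch.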